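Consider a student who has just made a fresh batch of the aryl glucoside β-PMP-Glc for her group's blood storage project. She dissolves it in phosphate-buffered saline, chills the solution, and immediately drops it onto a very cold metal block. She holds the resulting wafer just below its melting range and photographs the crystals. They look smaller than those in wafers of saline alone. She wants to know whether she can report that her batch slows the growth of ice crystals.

She can, once she has measured mean grain area in replicate wafers and found it lower than in saline annealed identically.

When would her chilled, hurried preparation matter? In slowly frozen red cells, 110 mM of this compound needs 5–10 minutes at room temperature beforehand, or survival drops below that with glycerol alone. But look at what is in her wafer. It contains only buffer and dissolved compound, so there are no cells to equilibrate or injure. She should run the usual analysis, report grain area as a percentage of control, and confine her claim to ice.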